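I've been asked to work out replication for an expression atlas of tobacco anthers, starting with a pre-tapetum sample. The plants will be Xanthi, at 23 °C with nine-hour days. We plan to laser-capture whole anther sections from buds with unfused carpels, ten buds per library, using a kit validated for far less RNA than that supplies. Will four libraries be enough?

Low yield would be the usual fear, but we are comfortably above the kit's minimum.

Before counting replicates, I need to know what they replicate. Membership of this sample rests on a gradual process in a different organ, and anything gradual can straddle a quick transition next door. These carpels remain unfused for about two days after the inner tapetum appears, whatever the stage table suggests. My baseline would contain tapetal RNA, making tapetal genes look active before the tissue exists. More libraries would only estimate that mixture more precisely.

So I can't let open carpels define the anther stage. Since we're cutting sections anyway, I'll log pistil length, fusion, inner tapetum and outer tapetum for each bud before pooling, and sort the buds by length. The inner layer should be evident by about 0.6 mm, so I'll collect mostly smaller pistils and admit only buds visibly lacking it. Four libraries from separate plants is a reasonable start, but I must grow enough for forty buds that pass this inspection.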